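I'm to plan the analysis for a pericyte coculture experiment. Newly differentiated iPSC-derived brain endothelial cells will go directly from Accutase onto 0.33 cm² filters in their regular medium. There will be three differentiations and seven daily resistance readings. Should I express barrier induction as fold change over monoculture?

My denominator would come from cells just stripped off their dish. Preparation can depress living tissue enough to misrepresent it. In chick retina, merely cutting corners into a piece can set off a wave that suppresses light responses, probably through small injuries.

Here a depressed monoculture would enlarge every ratio, and I'd be labelling recovery as induction. These cells can lose about half their peak resistance when plated without ROCK inhibitor, and regain it with pericytes. No normalisation can separate those explanations.

I'll ask for 10 µM Y-27632 during the first 24 hours, fresh though the cells are, with removal before pericytes are introduced. Then I'll report absolute peaks, plus time courses scaled to each differentiation's inhibitor-treated monoculture peak.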